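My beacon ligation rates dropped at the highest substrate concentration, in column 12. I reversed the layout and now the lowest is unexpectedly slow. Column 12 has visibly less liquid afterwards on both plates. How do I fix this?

This is almost certainly evaporation at the plate edge, since the problem stays with column 12 and those wells end up with less liquid.

1. Move the reactions into columns 2 to 11 and rows B to G, and fill the outer wells with water or buffer, about 200 µL in a standard plate. Use ten concentrations, or split the series across rows.
2. Apply an optical seal and press firmly along the edges. Prewarm the plate and reagents to limit condensation.
3. Read only as long as you need for initial rates, and keep the plate covered during preincubation. A larger reaction volume also helps.

To check the fix, run one identical reaction mix across a whole sealed row and look at the levels before and after. If column 12 is low from the start, it's a dispensing problem, so check for a loose tip, a faulty channel or a reservoir running dry. If it still loses liquid during the run, suspect a lifting seal or uneven reader heating and stick to the inner wells.

Repeat the titration before fitting Km, because each existing plate has one unreliable end.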